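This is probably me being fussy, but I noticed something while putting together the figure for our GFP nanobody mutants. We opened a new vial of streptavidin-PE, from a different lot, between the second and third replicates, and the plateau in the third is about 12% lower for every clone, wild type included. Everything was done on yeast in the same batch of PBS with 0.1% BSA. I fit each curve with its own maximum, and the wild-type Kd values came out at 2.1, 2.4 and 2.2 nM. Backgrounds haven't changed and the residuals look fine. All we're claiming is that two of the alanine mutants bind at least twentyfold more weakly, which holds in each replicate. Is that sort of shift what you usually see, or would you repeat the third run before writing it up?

That is an ordinary shift between streptavidin-PE lots, and I wouldn't repeat the run. Lots differ in brightness and degree of conjugation, which scales every clone's signal by the same factor. Fitting each curve with its own maximum absorbs that, as your wild-type Kd values show, and your twentyfold claim holds in every replicate.

For the figure, normalise each replicate to its wild-type plateau if you want to overlay or pool them, and mention that in the legend. Go ahead and write it up.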